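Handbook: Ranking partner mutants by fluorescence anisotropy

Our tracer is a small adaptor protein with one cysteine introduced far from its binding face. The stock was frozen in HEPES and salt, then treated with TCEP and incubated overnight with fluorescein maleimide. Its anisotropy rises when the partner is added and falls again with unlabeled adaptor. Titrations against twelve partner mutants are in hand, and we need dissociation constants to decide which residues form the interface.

Constants fitted now could describe a mixture of lysine-labeled dimers and point to the wrong interface residues. An engineered cysteine can form a disulfide that survives TCEP, leaving maleimide to react slowly with amines. Qualify the tracer first.

1. Run unlabeled stock on nonreducing SDS-PAGE, untreated, after TCEP, and after 10 mM DTT for 30 minutes at room temperature. A band at twice the monomer mass reveals incomplete reduction. TCEP resistance is not universal, so let this gel decide.
2. Adjust concentration and time until essentially all the protein is monomer, then reduce a fresh batch that way.
3. Desalt thoroughly, because DTT consumes maleimide, and label immediately to limit reoxidation.
4. Use fivefold excess dye for two hours at room temperature and pH 7.4, since longer reactions invite lysine labeling. Remove free dye and expect about one per protein.
5. Map tryptic peptides from both tracers by tandem mass spectrometry, because even mislabeled protein can bind and be displaced.
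6. Fit the existing titrations only if the old tracer carries dye solely on cysteine. Otherwise, repeat them with verified tracer.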